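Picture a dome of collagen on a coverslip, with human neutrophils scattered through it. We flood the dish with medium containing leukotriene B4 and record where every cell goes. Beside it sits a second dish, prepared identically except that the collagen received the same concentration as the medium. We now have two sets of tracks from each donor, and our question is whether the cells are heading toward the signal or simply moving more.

Many of you will want to take dish one minus dish two. But what does a cell actually sense? It senses free molecules. If some stick to the collagen, dish two has a gentle gradient of its own, pointing outward just like the first. Subtract it, and you throw away some of the very behavior you came to measure. The fainter the response, the larger the share you lose.

So set out two further dishes. Dish three gets no attractant, and dish four gets it only in the dome. In each, average the change in distance from the center per minute. Dish three should sit near zero, and one minus three is your chemotaxis. Dish four should come out negative, telling you that the cells turn around when the signal does. Now compare crawling speeds, two minus three, and you have chemokinesis.

I should add that outward creep has been seen only in limited work with other attractants, and sticking is an untested explanation. Look at dish two's radial movement yourselves, and always show it.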